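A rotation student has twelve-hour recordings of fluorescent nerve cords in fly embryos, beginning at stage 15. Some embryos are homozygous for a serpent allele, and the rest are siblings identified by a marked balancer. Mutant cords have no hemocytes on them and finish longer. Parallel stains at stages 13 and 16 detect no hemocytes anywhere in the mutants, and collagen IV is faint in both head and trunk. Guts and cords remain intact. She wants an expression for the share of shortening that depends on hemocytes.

Begin with what produces each measurement. A cord starts at length L0 and ends at length L1, so its fractional shortening is S = (L0 − L1)/L0. Dividing by L0 puts cords of different sizes on one scale.

Let controls shorten by C, and let f be the share lost when hemocytes are absent. An embryo without them then shortens by C(1 − f). If the manipulation also does harm of its own, costing a further amount D, the observed shortening is M = C(1 − f) − D. Rearranging gives

1 − M/C = f + D/C.

The simple ratio therefore gives f when D is negligible.

D matters when hemocytes are held in the head by dominant-negative Rac. They continue to release collagen IV there, the gut can herniate, the cord deforms, and shortening falls below that of embryos with no hemocytes. The ratio then exceeds f. Too few embryos have been examined to assign D a value, so the remedy in that situation is to eliminate the cells.

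These mutants already lack hemocytes everywhere, from before condensation begins. No cells are present to overload the head, and the faint collagen and intact organs agree with that. She can drop this term and proceed in the usual way.

1. She measures L0 and L1 at matched ages in both genotypes, following the tail between frames.

2. She calculates S for every embryo and averages the values to obtain M for mutants and C for siblings.

3. She reports f = 1 − M/C, resampling embryos to obtain an interval, and notes that no gut or cord damage was seen.

4. She repeats the calculation for the rapid phase of about three hours and the slow phase of about nine.

The resulting share includes every service hemocytes provide, from supplying collagen to clearing dead cells.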